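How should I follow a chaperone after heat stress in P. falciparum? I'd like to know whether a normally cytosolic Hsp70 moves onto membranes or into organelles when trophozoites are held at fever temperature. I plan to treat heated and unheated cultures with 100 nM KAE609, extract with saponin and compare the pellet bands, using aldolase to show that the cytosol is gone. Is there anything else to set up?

Add a 1 µM condition to both arms and make that your main comparison. In P. falciparum, 100 nM can remove detectable aldolase without removing all cytosolic protein. There is a cytosolic enzyme that comes out incompletely at 100 nM and fully at 1 µM, while strong mitochondrial and apicoplast signals stay behind. If your chaperone does likewise, a difference in extraction could pass for relocation. Heat might also alter the extraction itself, so each arm needs its own controls.

1. Synchronize the culture so that you assay trophozoites at roughly 30–34 h, and keep it in normal-sodium medium. The drug does not sensitize rings or low-sodium-adapted parasites to saponin, and you can't assume that 1 µM changes this.

2. Confirm that your bottle of saponin releases aldolase from treated parasites while sparing untreated ones.

3. After the heat or control incubation, return both cultures to the same temperature. Split each into three portions of 1 × 10^7 infected cells, and give them 0, 100 nM or 1 µM KAE609 for 2 h.

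4. Extract with 0.05% saponin, wash twice with PBS, and probe the pellets for Hsp70, aldolase and EXP2. You want EXP2 in every lane and aldolase only in the drug-free lanes. Add organelle markers to see whether heated organelles keep their contents.

5. Load a few dilutions of each drug-free pellet alongside. If Hsp70 is visible at a dilution where aldolase isn't, make aldolase detection more sensitive.

6. Should aldolase survive the drug, look at your smears and saponin before increasing the concentration.

A band that disappears at 1 µM is behaving as cytosolic protein. One that persists, even weakened, may be organellar or membrane-bound, although heat-induced aggregates can also pellet. See whether retention levels off with dose before putting a percentage on it. If the heated sample keeps extra Hsp70 at 1 µM with good controls, take it to the microscope with organelle markers.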